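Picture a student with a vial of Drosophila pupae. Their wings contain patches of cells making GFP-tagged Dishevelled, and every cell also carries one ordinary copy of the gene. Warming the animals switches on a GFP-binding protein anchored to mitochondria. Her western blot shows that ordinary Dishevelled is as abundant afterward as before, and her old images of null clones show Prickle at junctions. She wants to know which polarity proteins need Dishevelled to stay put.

What should catch your eye is that tagged and untagged molecules share the same multivalent complexes. Pull one kind out suddenly and those complexes may fail, even with the ordinary copy present. Her blot tells her nothing about where that protein is or whether it works. Nor do nulls set the upper limit, since acute removal can free Prickle when permanent absence does not. Perhaps mutants adapt, or perhaps untagged molecules get dragged along. Neither explanation is proven.

So have her stain for untagged Dishevelled and run the experiment both with and without it. She should vary the dose too, because the evidence covers one scaffold in one tissue, and two copies might buffer better.

She needs speed, which RNAi won't give her. She should shock at 38°C for 90 to 120 minutes, since going longer kills pupae. Leaky stocks grow at 18°C, and her controls are heat alone, binder without target, and no induction.

Now for the two choices that matter most. First, when does she fix? The moment the shock ends, and every hour afterward. Prickle can be back on membranes in an hour, though spotty and unpolarized, so she scores asymmetry separately.

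Second, where does she look? Release can spread distally beyond the patch, probably because Dishevelled holds Prickle across the junction and freed Prickle unsettles Dishevelled in its own cell. She places a circle of constant size in the cytoplasm, clear of membranes, and steps outward one cell at a time on each side. She averages per wing and uses cells at baseline as her reference.

Next she photobleaches several partners, since Frizzled can loosen while Flamingo still looks normal. The stable amount is prebleach intensity × (1 − normalized recovery plateau).

Finally, she repeats the removal by protease cleavage, timing that tool's recovery afresh, and checks that total partner levels, E-cadherin and the cytoskeleton are unchanged.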